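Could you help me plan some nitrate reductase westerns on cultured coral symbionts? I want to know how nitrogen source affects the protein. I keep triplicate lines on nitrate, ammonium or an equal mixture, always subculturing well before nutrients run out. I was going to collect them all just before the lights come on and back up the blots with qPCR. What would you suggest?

Your cells never experience a nitrogen shortage, and that could leave every lane blank. Even Symbiodiniaceae thriving on nitrate may show no nitrate reductase, which would hide the differences you want to measure. Compare nitrogen sources as the cells recover from starvation.

1. Reserve replete samples, then give your three nitrate lines four days without nitrogen, starting in exponential growth.
2. Take baselines and split each among 500 μM nitrate, 500 μM ammonium and nitrogen-free medium. Keep any mixture separate, since equal parts ammonium can push the signal close to uninduced levels.
3. Replace the predawn collection with harvests three and six hours after resupply, under about 150 μmol photons per square metre per second. Extract promptly, and pilot these timings for your strain.
4. Blot beside purified plant enzyme, normalise the background-corrected band near 110 kDa to cytochrome f, and verify its identity by peptide competition.

Do not rely on qPCR for confirmation, because transcripts often stay level while the protein changes. For conclusions about assimilation, add an activity assay or isotope tracer.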